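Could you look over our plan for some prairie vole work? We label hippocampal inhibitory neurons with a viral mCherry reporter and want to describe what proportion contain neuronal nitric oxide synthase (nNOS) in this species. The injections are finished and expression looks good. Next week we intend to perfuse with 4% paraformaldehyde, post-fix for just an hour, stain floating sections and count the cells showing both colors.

The 4% perfusion catches my eye, because it can obscure nNOS however short the post-fix. In mice, the loss can approach half the positives or more. Instead, immerse fresh blocks in 1% paraformaldehyde for the shortest time that preserves structure and mCherry. Confirm the benefit in voles by staining 4% tissue simultaneously. For each animal, compute 100 × dual-labeled somata / all mCherry somata. Use thin optical sections, as lightly fixed pyramidal neurons can also be positive, and present the value as conservative, since some cells show nNOS only in processes.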